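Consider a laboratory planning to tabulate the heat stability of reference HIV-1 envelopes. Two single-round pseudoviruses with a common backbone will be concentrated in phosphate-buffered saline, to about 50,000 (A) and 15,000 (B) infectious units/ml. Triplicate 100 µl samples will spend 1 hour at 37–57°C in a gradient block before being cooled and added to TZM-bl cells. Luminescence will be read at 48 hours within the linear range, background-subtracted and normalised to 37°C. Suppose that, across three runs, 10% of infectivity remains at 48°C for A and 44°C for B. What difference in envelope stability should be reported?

The laboratory should report that envelope A is more heat-stable than B by about 4°C, with T90 values of 48°C and 44°C. Here T90 means the temperature at which 90% of infectivity is lost in one hour.

The particles share a backbone and buffer and receive the same heating and readout, so the difference can reasonably be assigned to the envelopes.

One might wonder whether A only looks tougher because its stock contains about three times as much infectious virus. However, heat acts on each particle independently, so the fraction surviving does not depend on the starting number. Each curve is also normalised to its own 37°C sample. A starts with roughly 5,000 infectious units per sample and reaches T90 at about 500, while B starts with roughly 1,500 and reaches it at about 150. Both have lost the same proportion. Starting titre would affect the temperature at which the last detectable infectivity vanished, but that is not the endpoint being used.

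For concentration to shift T90, the particles would have to protect one another, or the assay would have to distort the ratios. These suspensions contain far too little virus to alter heat transfer, and a threefold difference gives no reason to expect appreciable mutual protection. Reading within the linear range prevents saturation from hiding A's early losses, while background subtraction keeps B's weaker signal from being inflated. The stocks therefore need not be matched in titre for this comparison.

The table should list A at 48°C and B at 44°C, each with its spread across the three runs, and specify one hour in phosphate-buffered saline with infectivity measured on TZM-bl cells.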